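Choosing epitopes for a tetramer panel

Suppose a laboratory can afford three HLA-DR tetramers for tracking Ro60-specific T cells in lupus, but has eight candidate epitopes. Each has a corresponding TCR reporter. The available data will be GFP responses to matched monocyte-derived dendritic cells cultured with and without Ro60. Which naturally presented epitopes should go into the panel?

Ranking by the increase on loading could exclude a useful epitope, because a Ro60 reporter can already fire strongly on unloaded dendritic cells. That response requires HLA-DR, but its ligand is uncertain, so it cannot earn an epitope a place either.

Test monocytes or PBMCs in parallel, supplying Ro60 as immune complexes, and retain every peptide-confirmed TCR. Assess each epitope on presenters that are quiet before loading, preferring dendritic cells when they qualify. Retest candidates lacking a quiet presenter with another donor, and order tetramers from those showing an HLA-DR-blockable increase over controls.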